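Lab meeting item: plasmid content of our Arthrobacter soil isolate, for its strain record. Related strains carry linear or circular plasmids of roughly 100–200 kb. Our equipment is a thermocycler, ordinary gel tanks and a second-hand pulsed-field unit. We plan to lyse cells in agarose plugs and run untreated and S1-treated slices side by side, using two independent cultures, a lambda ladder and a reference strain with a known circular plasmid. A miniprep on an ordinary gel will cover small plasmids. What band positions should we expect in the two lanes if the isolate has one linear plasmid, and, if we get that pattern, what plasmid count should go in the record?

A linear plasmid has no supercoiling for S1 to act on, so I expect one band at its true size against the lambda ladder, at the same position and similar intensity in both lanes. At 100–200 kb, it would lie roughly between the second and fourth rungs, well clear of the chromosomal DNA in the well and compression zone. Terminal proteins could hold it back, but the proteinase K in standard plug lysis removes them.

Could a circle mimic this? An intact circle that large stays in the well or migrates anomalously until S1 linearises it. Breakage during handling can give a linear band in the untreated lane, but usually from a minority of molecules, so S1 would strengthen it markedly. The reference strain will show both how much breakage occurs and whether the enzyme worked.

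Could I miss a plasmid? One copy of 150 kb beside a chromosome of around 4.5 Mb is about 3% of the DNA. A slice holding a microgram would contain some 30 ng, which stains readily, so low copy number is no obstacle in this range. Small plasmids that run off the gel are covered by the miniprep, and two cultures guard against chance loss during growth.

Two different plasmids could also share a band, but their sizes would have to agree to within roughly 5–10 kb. Is that much of a coincidence here? The relatives' plasmids all fall within a window of about 100 kb, so a second one, if present, could quite plausibly lie that close. They also come in both topologies, so what would one linear plasmid plus a similarly sized circle look like? Untreated, the linear molecule would form a band while the circle could stay in the well with the chromosome. After S1, the opened circle would land on that same band. I would see one band at the same position in both lanes, just as for a single plasmid.

Both cultures would agree, the reference would behave, and the miniprep could show nothing extra. A brighter S1 band would be a hint, but loading varies, and a low-copy circle might add little to a more abundant linear plasmid.

I would run the gels as planned and record "at least one plasmid of approximately X kb, apparently linear; a co-migrating plasmid is not excluded." An exact count should wait for a validated genome assembly, or replicon-specific probes on a blot that includes the wells.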